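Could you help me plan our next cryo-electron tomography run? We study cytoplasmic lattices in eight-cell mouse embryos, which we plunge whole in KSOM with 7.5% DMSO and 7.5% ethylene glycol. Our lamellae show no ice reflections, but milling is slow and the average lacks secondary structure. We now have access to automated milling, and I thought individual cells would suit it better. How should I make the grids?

Make them with only 2.33% of each cryoprotectant. That reliably vitrifies isolated 6/8-cell blastomeres, although 1.75% does not. Your present medium would also give clean ice, but its roughly threefold excess would cost you contrast needed for alignment.

Aim to finish this sequence in ten minutes.

1. Strip the zona with about 10 seconds in acidic Tyrode's, followed by five KSOM washes.
2. Digest for up to 2 minutes at 37°C in PBS containing 0.5% trypsin and 1 mM EDTA.
3. Rinse five times in PBS containing 4% BSA and 0.5 mM EDTA, separating the cells there with a 50 µm pipette.
4. Give them 3 minutes in KSOM with 1.75% of each cryoprotectant, then 3 minutes with 2.33%.
5. Spread them apart in 2–3 µL on glow-discharged 200-mesh gold R2/2 grids.
6. Blot for about 6 seconds at 25°C and 95% humidity, and plunge into ethane.

On your freezer, try weaker and stronger mixtures too, keeping the weakest that vitrifies dependably. The dose's own contribution to resolution remains unmeasured, so check contrast with thickness and defocus matched.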